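A quick look at a Raman spectrum can turn a crystal into an "amorphous" drug. One band matches the melted reference, so the precipitate is declared disordered, although another crystal form has a band there too. An independent test of crystalline order is needed. Any single coordinate can lump distinct materials together and exaggerate the anticipated one.

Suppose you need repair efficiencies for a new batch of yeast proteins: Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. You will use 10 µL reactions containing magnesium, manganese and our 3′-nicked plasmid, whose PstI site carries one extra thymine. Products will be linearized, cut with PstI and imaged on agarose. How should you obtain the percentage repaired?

Fragment size is our marker band, and nicked, unrepaired plasmid is our second crystal form. Counting all fragments will flatter the batch, especially if it is weak. PstI nicks the insertion-free strand before any repair, so an Mlh1-Pms1 nick close by on the other strand produces the expected pieces. Inspecting the gel more closely won't separate them, so our independent test is whether they require synthesis.

1. Beside each complete reaction, prepare one lacking only polymerase. Keep Msh2-Msh6, all other proteins, nucleotides and metals.
2. For both, calculate 100 × fragments / (fragments + full-length linear DNA).
3. Subtract the no-polymerase value to estimate repair, and record both raw numbers.
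4. Do not subtract a reaction lacking Msh2-Msh6. Its absence can boost strand displacement by polymerase δ, overestimating background.
5. Replace Msh2-Msh6 with the mispair-binding-defective F337A complex in a third tube. This still suppresses displacement, and mispair-dependent repair should be lost.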